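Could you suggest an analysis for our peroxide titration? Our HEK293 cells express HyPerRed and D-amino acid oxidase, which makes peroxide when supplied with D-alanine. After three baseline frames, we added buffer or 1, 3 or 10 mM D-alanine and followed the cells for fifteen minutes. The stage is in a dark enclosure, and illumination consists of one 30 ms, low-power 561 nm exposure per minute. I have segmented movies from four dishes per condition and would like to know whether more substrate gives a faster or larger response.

A single-wavelength sensor gives one number that reflects both its oxidation state and the amount of working fluorophore. When a blue stimulus shines on HyPerRed for minutes, bleaching can outweigh brightening, and the signal has to be recovered by dividing by an equally illuminated, peroxide-insensitive C199S control.

Your stimulus is chemical, and your cells receive only about half a second of weak excitation over the whole recording. There is no sustained illumination to drive that loss, so use the standard baseline analysis.

1. Subtract the background from each frame and extract each cell's median red fluorescence. Exclude cells that detach or leave focus, using the same rule for every dish.

2. Average the three baseline frames to get F0 for each cell, and calculate f(t) = F(t)/F0. This removes differences in expression level.

3. Average the cells within each dish. Plot the mean of the four dishes, with its uncertainty, for each concentration. Include the buffer group, which shows any disturbance from the addition itself.

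4. Read the curves directly. Peroxide production should lift them above 1, while buffer should leave them near 1. A steeper rise means faster sensor oxidation.

5. Measure the initial slope over the same early window in every dish, and take the mean of the last three frames as the response size.

6. Plot both measures against D-alanine concentration and test for a trend, treating dishes as the replicates.

Keep in mind that HyPerRed brightens about twofold at most. If 3 and 10 mM reach the same plateau, the sensor may be saturated, and the early slopes may separate them better. Report the results as fold changes in fluorescence, since these traces alone do not give peroxide concentrations. The movies you already have are enough for this analysis.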